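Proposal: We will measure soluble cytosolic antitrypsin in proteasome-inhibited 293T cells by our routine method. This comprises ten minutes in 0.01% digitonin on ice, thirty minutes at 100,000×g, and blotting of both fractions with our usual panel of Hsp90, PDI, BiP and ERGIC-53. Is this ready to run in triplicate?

Review: Assigning a protein to a compartment by where it is recovered can overcount, if neighbouring material ends up in the same place. Membrane simulations have this difficulty, since unbound calcium can lie at the same depth as bound calcium.

In digitonin extracts, the overcount requires transport vesicles to remain suspended. They do at 16,000×g, even when PDI and BiP pellet, which makes that supernatant merely an upper bound on extracted free protein.

Your spin, however, is at 100,000×g for thirty minutes, which sediments them. Run the plan as written. Read the marker panel as usual, correct for cell equivalents, and report the soluble share as supernatant divided by supernatant plus pellet.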